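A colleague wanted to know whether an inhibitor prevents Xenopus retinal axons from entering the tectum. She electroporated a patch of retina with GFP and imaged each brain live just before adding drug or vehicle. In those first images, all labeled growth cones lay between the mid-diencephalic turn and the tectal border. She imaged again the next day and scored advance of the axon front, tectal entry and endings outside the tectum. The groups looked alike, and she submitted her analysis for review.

A hasty verdict would wrongly send this work back for overlooking axons stalled at the turn. That concern applies when treatment begins before a bulk-labeled population reaches the turn. Many axons can then stop there while the others reach the tectum, leaving front position and arrival looking normal. In that design, the main score should be the greatest tract width beyond the turn divided by the width at the turn.

Her starting images, however, put every labeled growth cone past the turn before any drug was present. None of those axons still had that choice to make, and any younger, unlabeled axons contribute nothing to her measurements. Her record of endings outside the tectum also covers axons left behind on the remaining stretch. The usual analysis suits her question, and the review can follow its ordinary steps.

First, confirm that treated and control animals were siblings of the same stage, with comparable labeling and starting positions. Check that the images were coded before scoring.

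Second, align each animal's two images using anatomical landmarks. Define the tectal border from the anatomy, so that its position does not depend on where the axons ended.

Third, measure how far the front advanced along the tract and divide by the elapsed time. Record whether axons entered the tectum and whether any ended short of it or grew around it. Retain healthy animals whose axons made no progress.

Fourth, compare drug with vehicle, using the animal as the unit and accounting for clutch. Give confidence intervals, and confirm that the inhibitor was active at the dose used.

If these routine checks hold, her reading stands without a width ratio. She can report that the inhibitor had no detectable effect on the final approach to the tectum or on entry into it during the period of exposure.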